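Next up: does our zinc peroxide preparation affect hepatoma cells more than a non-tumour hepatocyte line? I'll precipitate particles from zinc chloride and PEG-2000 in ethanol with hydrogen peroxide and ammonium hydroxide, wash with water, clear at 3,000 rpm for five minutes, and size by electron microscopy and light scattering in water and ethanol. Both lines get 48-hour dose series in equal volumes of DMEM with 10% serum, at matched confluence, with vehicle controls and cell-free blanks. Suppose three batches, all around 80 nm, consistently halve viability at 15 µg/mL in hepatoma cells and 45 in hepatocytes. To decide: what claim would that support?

The comparison depends first on both lines receiving similar exposure. Particles measuring 80 nm in water or ethanol may aggregate, settle or dissolve in serum-containing DMEM. To create the result artificially, however, delivery would have to differ about threefold between lines. With the same medium, volume, duration and confluence, that is unlikely, and cell-free blanks cover direct interference with the readout.

Released zinc and peroxide may cause much of the toxicity. That would explain how the preparation acts without undoing the difference between lines. Zinc salt and hydrogen peroxide comparisons would be needed only to claim an effect specific to the particles.

Growth rate could also contribute, because a faster-dividing line shows a larger drop in an endpoint viability assay when proliferation is slowed. One extra control doubling over 48 hours could give up to a twofold difference in relative signal under complete arrest. This matters for a claim of selective killing, but greater growth inhibition still counts as being more affected, which is the question posed.

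The result would support the claim that this preparation reproducibly reduces viability at about a threefold lower concentration in this hepatoma line than in this non-tumour hepatocyte line, with half-maximal values of 15 and 45 µg/mL at 48 hours across three batches. That is modest in vitro selectivity between the two lines tested. It does not establish general tumour selectivity or safety for normal liver, and the 80 nm should be reported as the size of the particles as prepared.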